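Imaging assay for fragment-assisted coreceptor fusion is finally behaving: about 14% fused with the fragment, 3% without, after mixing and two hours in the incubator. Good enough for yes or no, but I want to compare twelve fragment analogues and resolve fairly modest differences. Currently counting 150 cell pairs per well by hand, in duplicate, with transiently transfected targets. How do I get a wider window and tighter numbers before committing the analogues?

Make stable targets and count far more cells. At 14% fusion, 300 pairs give a counting error alone of about two percentage points, nearly a fifth of your window, and transient transfection adds targets that cannot fuse. Sort a stable pool for high, uniform CD4 and coreceptor, checking that background stays low. Meanwhile, cotransfect a fluorescent marker and score only positive cells.

Automate the imaging to score about 2,000 pairs per well in triplicate, checking a few wells against your manual counts. If segmentation is troublesome, split luciferase gives an easy plate readout, though it needs revalidating.

To widen the window, add the fragment as you mix the cells and hold for two hours at the warmest temperature that prevents fusion, then warm to 37°C without removing it. For N-terminally truncated CCR5 with sulfated peptide, that is about 27°C. Engagement of that receptor appears to be slow and to need bound peptide, so the hold can raise rescue severalfold, though less if your Env already uses the peptide well. Compare that with your current protocol at 30, 60, 120 and 180 minutes after warming, and choose the best separation from background before the plateau.

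Then titrate the parent fragment on your chosen schedule and screen the analogues near its half-maximal concentration, since saturation hides potency differences. Put the parent and a no-fragment control on every plate, normalise to them, and repeat on three days. Follow up close contenders with full dose curves.

Before committing any analogue, run the parent blind at full, 70% and half your screening dose. If you can separate those reliably, you're ready.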